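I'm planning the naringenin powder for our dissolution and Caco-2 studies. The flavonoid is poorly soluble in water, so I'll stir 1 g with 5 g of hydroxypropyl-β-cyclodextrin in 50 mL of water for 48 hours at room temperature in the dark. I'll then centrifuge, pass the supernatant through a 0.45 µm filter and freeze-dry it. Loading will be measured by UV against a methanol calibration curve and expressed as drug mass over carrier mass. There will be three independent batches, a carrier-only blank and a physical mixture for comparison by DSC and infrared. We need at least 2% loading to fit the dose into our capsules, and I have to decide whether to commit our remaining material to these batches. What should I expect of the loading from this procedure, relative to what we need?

Your 2% target means getting 100 mg of naringenin into solution with the 5 g of carrier, or 2 mg/mL. That is about 7 mM drug against roughly 70 mM cyclodextrin, so only one cavity in ten needs to be occupied. You are adding nearly equimolar amounts, which would give 20% loading if everything dissolved, but I would expect much of the drug to remain in the pellet.

Once the water is saturated with free naringenin, the fraction of occupied cavities is set by its solubility and binding constant. Extra solid would therefore add nothing. Extra cyclodextrin would dissolve more drug, but would raise the carrier mass in step, leaving your ratio about the same. Stirring also stops helping at equilibrium, and 48 hours should bring a fine powder close to that. Darkness and room temperature give little reason to fear appreciable degradation over that time.

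The real question is whether binding is strong enough. Naringenin is small and neutral, with an aromatic ring that suits the β-cyclodextrin cavity. Taking a free solubility around 0.1 mM and a binding constant of a few thousand per molar as rough assumptions, about a sixth to a third of the cavities would fill, giving approximately 3 to 7% loading. The product of those two values would have to fall to about 0.1 before you missed the target.

I see little that would make the measurement misleading. Centrifugation and filtration should remove the crystals that could inflate it, and filter adsorption should be trivial at milligrams per milliliter. Freeze-drying retains both drug and carrier, so their ratio should carry through. Diluting the sample into methanol for reading against your curve should largely release the drug and remove any spectral shift from complexation, while the blank covers carrier absorbance. The physical mixture gives you the appropriate comparison for loss of crystallinity.

I expect a loading of several percent, probably around 5%, with most of the starting drug left undissolved. I am fairly confident that you will clear 2%, though less sure of the exact figure. Go ahead with the three batches as planned.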